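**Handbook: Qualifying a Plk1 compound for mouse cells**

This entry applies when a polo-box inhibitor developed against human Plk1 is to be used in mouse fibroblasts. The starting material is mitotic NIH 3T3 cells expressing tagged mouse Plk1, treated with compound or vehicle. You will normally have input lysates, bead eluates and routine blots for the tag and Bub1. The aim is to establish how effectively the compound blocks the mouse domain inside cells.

Base the measurement on phosphorylated PBIP1/CENP-U, and run a compound-resistant bait alongside the wild type. Bub1 exaggerates inhibition because its docking site depends on Cdk1, whose activity probably falls when Plk1 is inhibited. Roughly half its signal can vanish indirectly, even with nocodazole and okadaic acid present.

1. **Resolve the PBIP1 forms.** Choose a gel that separates them and an antibody that recognizes the phosphorylated mouse protein. Plk1 primes this partner itself, and the slow-migrating form is what co-precipitates.

2. **Normalize to bait.** Calculate R = background-subtracted phospho-PBIP1 / precipitated Plk1, which corrects for uneven capture. Then calculate F = R(compound)/R(vehicle). Apparent inhibition is 1 − F.

3. **Quantify upper and lower input bands separately.** Total PBIP1 can remain constant while priming fails, and polo-box ligands can alter kinase activity. If the upper band weakens, reduce the dose or exposure time.

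4. **Validate a resistant mutant.** Change a residue that contacts the compound, then confirm in vitro that phosphopeptide binding survives and resists inhibition. Human F559D suits the allosteric pocket between W410 and F559, at about a 1.7-fold affinity cost. Confirm the corresponding mouse position by alignment. Other pockets require other mutations.

5. **Repeat with that bait.** F should drop for wild type and remain near 1 for the mutant. Losses from fully resistant bait are indirect or off-target, which a binding-dead mutant could never show. Retain step 3, since resistant Plk1 may sustain priming that fails in wild-type cells.

6. **Label any correction as provisional.** The estimate of direct inhibition, 1 − F(wild type)/F(resistant), is untested and assumes equal, multiplicative indirect effects in both lines.

Support for this approach is narrow and comes from human cells, and laboratories report mixed outcomes. Compare Bub1 and PBIP1 on both baits before adopting it for mouse work. Phosphorylation-independent partners such as β-catenin fall outside its scope.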